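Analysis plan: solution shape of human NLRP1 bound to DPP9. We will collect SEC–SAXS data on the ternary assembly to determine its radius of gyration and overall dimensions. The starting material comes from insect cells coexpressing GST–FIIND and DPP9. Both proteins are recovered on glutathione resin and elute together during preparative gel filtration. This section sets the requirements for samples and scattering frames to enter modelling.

We will model only material made with a third construct, SUMO fused directly to UPA at residue 1213. Autocleaved FIIND stays assembled and supplies too little free UPA. The present material therefore probably contains a weak binary complex that separates upon dilution, so its frames would mostly describe DPP9.

Because laboratories report mixed results, we will first compare both preparations by SEC–MALS at 0.5–1 mg/ml. Acceptance requires a leading species near 250–265 kDa that depends on added UPA. Peaks at 190–200 kDa will be assigned to bare DPP9 dimer and excluded.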